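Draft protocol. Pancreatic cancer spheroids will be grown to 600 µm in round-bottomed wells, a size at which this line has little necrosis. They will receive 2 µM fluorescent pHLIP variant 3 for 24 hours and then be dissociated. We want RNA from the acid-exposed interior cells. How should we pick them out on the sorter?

Comments. Dead centres would spoil the RNA, but your spheroids have little necrosis.

More depends on the long exposure to a label that can stay where it lands. Wherever local conditions trap a probe, even a slow supply can add up, and the least accessible place may finish brightest. Here the supply is diffusion and the trap is acid-driven membrane insertion. Collecting dim cells as "interior" could therefore discard the cells you want, while collecting all labelled cells would include surface ones.

In large colorectal spheroids, this dose and time give a moderate nonspecific rim, a trough at roughly 50-100 µm and a much brighter core, probably because retention outweighs poor penetration. That comes from one line, so check yours before sorting.

1. Treat parallel spheroids with pHLIP or non-inserting K-pHLIP, at 2 µM for 24 hours.
2. Wash, fix in 4% paraformaldehyde and cut 5 µm equatorial cryosections.
3. Plot intensity against depth in 20 µm bins. Only pHLIP should rise beyond the trough.
4. If it does, label live spheroids with both peptides, using different dyes, and dissociate.
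5. Compensate for spectral overlap and collect pHLIP-positive, control-negative cells.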